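A strong early signal can make a donor's B cells look highly responsive to the cytokine IL-13 when they are not. A truncated receptor still triggers phosphorylation of the messenger protein STAT6, but dampens later outputs such as surface CD23. In general, meeting a first requirement leaves further ones unproven.

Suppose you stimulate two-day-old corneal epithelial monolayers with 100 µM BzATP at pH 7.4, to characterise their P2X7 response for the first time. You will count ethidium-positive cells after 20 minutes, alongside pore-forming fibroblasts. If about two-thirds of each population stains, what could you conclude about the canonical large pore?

Look for a readout that demands less than the claim, because it will score some failures as successes.

| Role | B cells | Epithelium |
|---|---|---|
| Easy sign | STAT6 phosphorylation | Ethidium entry |
| Claim | Functional response | Large pore |
| Stricter test | CD23 induction | Larger dye entry |
| Likely error | Donor overrated | Pore wrongly credited |

The match is one of reasoning, since truncated P2X7 receptors are only correlated with restricted dye entry.

You could conclude only that ethidium gets in. Epithelial cells can reach the control's percentage while starting later and excluding the larger TO-PRO-3. Give each cell type each dye, with vehicle, agonist, and agonist plus selective antagonist. Collect images every few seconds for at least 20 minutes at 37°C, compare onset times, and require antagonist-sensitive uptake of both dyes before claiming the pore.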